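Can three instruments approve the same spoiled sample? Milling a fragile drug with a carrier can destroy much of it, probably through heat and shear. Thermal, diffraction and infrared measurements may still suggest successful packaging, because lost crystals and shifted signals do not establish that the drug is intact. Adding tests never checks an assumption that they all make.

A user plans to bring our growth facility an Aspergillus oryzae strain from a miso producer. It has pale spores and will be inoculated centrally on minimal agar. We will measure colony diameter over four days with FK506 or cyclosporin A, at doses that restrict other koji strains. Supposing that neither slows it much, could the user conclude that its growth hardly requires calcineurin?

These two assays also rest on one unmeasured premise, and would be wrong together if it failed. The powder tests presume intact drug, while the plates presume inhibited calcineurin. Although the compounds use different binding proteins, each needs to enter, stay and find enough partner. Other strains cannot vouch for those steps in yours, so you might dismiss an enzyme that is still working and still needed.

Tolerant Cryptococcus gattii can suffer more from calcineurin deletion than from either inhibitor, probably because inhibition is partial. We can only suspect this in koji mould, so report drug tolerance for now. To settle dependence, send two independent catalytic-subunit deletions with their parent. Untreated mutants growing worse than the treated parent would suggest that the drugs fell short. Please also book triplicate shaken cultures for biomass measurements, since in Cryptococcus even a mutant's residual advantage on agar can disappear in liquid.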